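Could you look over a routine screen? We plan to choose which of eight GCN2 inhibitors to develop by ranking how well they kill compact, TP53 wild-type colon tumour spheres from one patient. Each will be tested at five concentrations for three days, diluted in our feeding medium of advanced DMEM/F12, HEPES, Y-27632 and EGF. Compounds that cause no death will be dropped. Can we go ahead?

Your diluent brings a second active drug into every well, one whose job is to promote survival. Whenever a screen contains something working against the measured effect, candidates have to overcome it in order to score, and perfectly good ones can fail.

That second drug is Y-27632. You could lose useful GCN2 inhibitors to it, and perhaps favour compounds that kill by an unrelated route. With the inhibitor TAP20, it can remove essentially all the core death otherwise seen in three days. Nobody has established how, and results aren't consistent across laboratories, so find out whether it affects your series before dropping anything.

Let the spheres compact for about three days and wash them. Run vehicle and each compound with and without Y-27632, including 5 µM TAP20 as a reference. Make sure that vehicle spheres stay equally healthy and compact after withdrawal. At 72 hours, measure core and rim death against vehicle in the same medium.

Your culture is a sensible choice, since this killing seems to require working TP53, and compact spheres need no added starvation. Don't rank on glutamine restriction, where labs disagree even on the direction of the effect. Test apparent failures for blockade of starvation-induced ATF4, and if killing emerges only without Y-27632, rank the compounds in that condition.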